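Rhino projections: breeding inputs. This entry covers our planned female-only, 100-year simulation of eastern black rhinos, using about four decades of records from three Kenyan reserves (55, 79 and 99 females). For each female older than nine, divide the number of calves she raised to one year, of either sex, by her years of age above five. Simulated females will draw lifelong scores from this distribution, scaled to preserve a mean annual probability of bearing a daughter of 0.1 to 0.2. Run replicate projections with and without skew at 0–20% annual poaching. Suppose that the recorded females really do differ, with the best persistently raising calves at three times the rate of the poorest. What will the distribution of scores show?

Each score combines a female's underlying rate with the luck of a short record. For illustration, let true rates run evenly from 0.15 to 0.45 calves a year, giving a mean of 0.3 and a standard deviation near 0.09. A ten-year-old has five years in the denominator and expects only 1.5 calves, so one calf more or less moves her score by 0.2, two thirds of the entire true range.

Calf sex would add noise if only daughters were counted, but both sexes are included and the daughter rate enters through scaling. That concern does not apply.

Chance in births and calf survival remains. Over a typical record of perhaps 15 years, Poisson variation would give a standard deviation of roughly 0.14. Gestation of about 15 months and lactation make calving more regular than that, so 0.07 to 0.10 is more plausible. Even this is as large as the real variation, giving a combined spread of about 0.11 to 0.13. Having up to 233 females describes that inflated spread precisely without shrinking it.

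Age adds further spread. First calving usually comes around seven or later, and a calf must then survive a year, so young females carry unproductive years in a small denominator. Some sound breeders will score zero.

The scores will therefore show more skew than the true threefold difference, running from zero to around 0.5 or above, with roughly half the variance plausibly due to chance and record length. Scaling corrects the mean but preserves the relative spread. Assigning these scores for life makes bad luck permanent, and the simulation then adds birth randomness again, overstating individual differences and any effect they have on extinction risk. Lifelong rates should instead be drawn from a hierarchical model allowing for age, reserve, years observed and calving intervals, checked by confirming that simulated records reproduce the observed spread.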